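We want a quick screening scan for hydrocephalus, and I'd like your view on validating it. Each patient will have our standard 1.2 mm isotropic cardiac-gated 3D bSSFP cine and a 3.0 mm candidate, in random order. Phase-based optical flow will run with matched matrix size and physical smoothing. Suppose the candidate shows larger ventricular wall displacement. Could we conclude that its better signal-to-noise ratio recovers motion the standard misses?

You would be treating a bigger reading as a truer one, although the reading comes indirectly from image brightness. That assumes blur can only hide movement. Where different materials share a voxel, their signal fluctuations may instead be translated into movement that never occurred.

The ventricular wall is just such a meeting of tissue and fluid. Your candidate could win by exaggerating, and you would adopt the more biased scan.

So no, that result should make you suspect the candidate. This estimator is consistent up to about 1.8 mm, but coarser voxels can inflate its output even with the matching you describe. Partial volume probably contributes, although the mechanism hasn't been tested and there is no established correction.

Make 1.8 mm your fast candidate, and repeat both scans to see whether they agree within rescan variability. If you still want to evaluate 3.0 mm, check amplitudes against DENSE or time-integrated phase-contrast velocity before claiming any gain, and keep its values out of thresholds derived at 1.2 mm.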